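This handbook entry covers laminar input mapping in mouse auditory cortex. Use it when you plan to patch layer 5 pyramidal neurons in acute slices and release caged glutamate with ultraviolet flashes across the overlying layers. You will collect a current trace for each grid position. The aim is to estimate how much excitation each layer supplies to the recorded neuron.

In young adult mouse somatosensory slices, at room temperature with NMDA receptors blocked, uncaging recruits parvalbumin (PV) interneurons. Standard maps there miss about a third of the upper-layer input detected with those cells silenced. The effect is not established in auditory cortex, so test for it.

1. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks ahead, and confirm expression across the grid. Expect only about half of PV cells to express it, leaving some inhibition.
2. Apply full-field 593 nm light from 7 ms before until 60 ms after each flash, bright enough to abolish evoked spikes in labeled cells. Avoid bath GABA-A blockers, which risk epileptiform activity.
3. Verify that the light at least halves fast inhibitory currents and leaves opsin-negative slices unaffected. Otherwise, the comparison cannot be trusted.
4. Map every cell with interleaved light and dark trials, so drift affects both equally. Use 50 µM D-AP5, hold near chloride reversal (about −60 mV, depending on solutions), and sum excitatory currents (EPSCs) beginning at 3–25 ms, minus expected spontaneous activity. These settings work but are not proven best.
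5. Check that the EPSC rate returns to baseline within about 10 ms, as expected for mostly monosynaptic input.
6. Count cell-attached spikes in several presynaptic excitatory cells, flashing on and around their somata at mapping power, again interleaving light and dark. More spikes mean inhibition suppresses firing, although a clamp problem may coexist. If only EPSCs increase, suspect the clamp and improve it.
7. Report both maps by layer. Extra signal could reflect more spikes per cell or a wider excitation area, so it does not prove hidden connections.
8. Keep silencing if either spikes or EPSCs increase. If neither rises beyond repeat-trial scatter, use standard maps.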